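A wastewater chemist would naturally assume that polymer carbon vanishing from solution has been eaten by sludge microbes. Much can vanish without being metabolised, probably because fragments stick to sludge or glass. Oxygen uptake is the better evidence of consumption.

A microbiologist might similarly credit nitrite production to benzene breakdown. In heavily diluted communities, nitrite can accumulate before any benzene is used, probably at the expense of added vitamins. In each case, another route produces the expected signal.

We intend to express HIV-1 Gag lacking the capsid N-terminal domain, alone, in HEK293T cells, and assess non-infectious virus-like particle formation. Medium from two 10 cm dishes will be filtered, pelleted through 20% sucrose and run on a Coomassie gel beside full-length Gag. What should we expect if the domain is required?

Gag has another route into a pellet, probably aboard shed membrane. Its band is thus like the lost carbon or the nitrite, and expecting an empty lane could lead us to declare a required domain unnecessary. This mutant can give a strong band with no recognizable particles, though how often is unknown. Electron microscopy must establish whether any exist.

1. Fix producer cells at about 48 hours, from independent transfections, including full-length and empty-vector controls.
2. Search thin sections for buds and dense shells about 100 nm wide.
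3. If a band accompanies only broad membrane patches, image the pellet.
4. If that also lacks shells, report the domain as needed for recognizable particles under these conditions.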